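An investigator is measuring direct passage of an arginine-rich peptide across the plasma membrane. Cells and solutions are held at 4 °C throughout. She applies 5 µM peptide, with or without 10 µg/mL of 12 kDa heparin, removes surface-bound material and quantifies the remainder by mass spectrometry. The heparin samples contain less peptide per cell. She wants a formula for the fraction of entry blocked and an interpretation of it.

Internal peptide arrives by three possible routes, so write U = T + E + A. Here T is direct translocation, E is ordinary endocytosis and A is endocytosis of aggregates formed with heparin.

Competition lowers T and E. The term A can appear when peptide outnumbers the binding sites on long chains, and it probably explains why heparin sometimes multiplies uptake severalfold at 37 °C. It fades with excess heparin or short, nonaggregating chains. Since low doses inhibit in other hands, warm experiments need a dose series to establish which effect wins.

These cells stayed at 4 °C, where endocytosis is blocked. Both E and A are therefore approximately zero, whether or not particles form, and U ≈ T. The usual calculation follows:

Fraction blocked = 1 − U(with heparin) / U(peptide alone).

Use blank-corrected amounts per cell, taking both from the same cold experiment, because cooling itself lowers uptake. Calculate the fraction for each independent replicate and report its mean and spread.

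She can read the decrease as straightforward competition at this dose, consistent with translocation needing heparan sulfate anchored in the membrane.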